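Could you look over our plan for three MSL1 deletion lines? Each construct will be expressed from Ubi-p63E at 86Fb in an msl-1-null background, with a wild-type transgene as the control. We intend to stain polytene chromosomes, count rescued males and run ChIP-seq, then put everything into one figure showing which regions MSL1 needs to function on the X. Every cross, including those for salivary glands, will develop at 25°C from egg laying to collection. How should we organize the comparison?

You can combine the three assays as planned. The design that needs extra work is one in which larvae for spreads grow at 18°C while the other animals grow at 25°C. Adult msl-1-null females expressing wild-type MSL1 and MSL2-FLAG from your promoter and landing site contain more of both proteins at the lower temperature, so equal dosage across two incubators cannot be taken for granted. All your animals will develop at 25°C, which leaves no temperature difference to account for.

Set up each deletion alongside the wild-type control, with the same number of transgene copies within each comparison. Match sex and stage between mutant and control samples. Stain the spreads in parallel and image them with identical settings, score male survival against a suitable sibling class, and include input samples and biological replicates in the ChIP-seq. State the genotype and sex used in each panel.

There is no reason to add an 18°C rearing or a blot comparing temperatures. Start the crosses at 25°C and build the single figure.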